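Lysate from immature red blood cells, used to make proteins in a tube, contains enzymes that attach phosphates. A protein made there may enter a degradation assay already partway to a heavily phosphorylated, protected state, so its degradable fraction reads low. More generally, a step chosen for one purpose can alter susceptible molecules in other ways, and the alteration gets read as biology.

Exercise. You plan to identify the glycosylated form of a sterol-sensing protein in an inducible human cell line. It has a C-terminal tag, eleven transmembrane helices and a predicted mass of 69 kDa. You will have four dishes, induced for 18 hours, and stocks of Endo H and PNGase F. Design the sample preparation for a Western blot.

Solution. Extraction and denaturation stand where the lysate stood, as necessary steps that may change their subject. The susceptible parts are now hydrophobic helices, which can stick together as they unfold. Phosphatase can reverse the lysate's work, but this aggregation is irreversible and must be prevented.

Two particulars have to be learned. Direct SDS extraction with heating, even at 65°C, can shift most of the protein into a distinct band only about 25% above the monomer. Also, the glycosylated monomer can migrate below its predicted mass. You could thus pick an aggregate just above 69 kDa as your glycoform and dismiss the real one.

Pool and split the cells. Freeze-thaw one portion with protease inhibitors, and pellet membranes at 100,000 g for 30 minutes at 4°C. Extract overnight in cold 1% dodecyl maltoside, clarify, and denature in reducing sample buffer overnight without heat. Heat the other portion directly in SDS and compare, treating bands that gain at the expense of lower ones as probable aggregates. Since aggregates can carry glycans too, only now digest the gentle extract, denaturing at 37°C and including a mock digestion.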